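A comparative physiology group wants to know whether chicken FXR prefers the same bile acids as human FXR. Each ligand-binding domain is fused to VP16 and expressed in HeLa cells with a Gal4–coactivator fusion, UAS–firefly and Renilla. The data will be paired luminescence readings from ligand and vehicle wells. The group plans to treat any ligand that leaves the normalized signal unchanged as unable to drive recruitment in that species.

Firefly light rises when VP16–FXR joins the DNA-bound coactivator. As a simple model, write the firefly/Renilla ratio as S = B + kC, where B is background and C is the amount of recruited receptor. Then:

Fold change = (B + kC with ligand) / (B + kC with vehicle).

This approaches one when ligand does nothing, but also whenever kC stays far below B. A flat result is therefore ambiguous.

Now consider what limits C. Gal4 takes care of promoter binding. However, FXR's ligand binding, coactivator binding and dimerization with RXR are coupled. If RXR is scarce, C may remain tiny even with a potent agonist. That mechanism is unproven, but omitting RXR can hide real recruitment and could mimic a species difference.

It follows that RXR should be supplied and varied. Cotransfect unfused RXRα, initially about 5 ng alongside 5 ng of each hybrid, and include a zero dose with total DNA matched. For each species and coactivator, calculate fold change within each mix for strong and weak agonists, inspecting the denominator as well. Compare species at the lowest shared dose giving reproducible responses. Whether chicken FXR needs the supplement must be settled by this pilot.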